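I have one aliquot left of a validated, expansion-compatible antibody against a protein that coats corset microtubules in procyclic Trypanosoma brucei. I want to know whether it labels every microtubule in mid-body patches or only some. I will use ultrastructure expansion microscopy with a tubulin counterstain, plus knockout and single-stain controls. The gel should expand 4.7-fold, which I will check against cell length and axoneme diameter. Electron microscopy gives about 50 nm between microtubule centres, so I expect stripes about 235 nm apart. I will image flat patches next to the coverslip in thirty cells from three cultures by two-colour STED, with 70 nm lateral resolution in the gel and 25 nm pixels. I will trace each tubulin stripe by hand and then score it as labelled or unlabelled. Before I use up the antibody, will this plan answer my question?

Your margin for separating neighbours depends on their width as well as their spacing. A microtubule about 25 nm across becomes roughly 120 nm across in the gel. Antibodies add a few tens of nanometres, but because you apply them after expansion, that addition is not magnified. With 70 nm resolution, each stripe should still be narrower than the 235 nm spacing, and you will have about nine pixels from one centre to the next. Even fourfold expansion would leave them separable, and your two size checks would reveal a serious shortfall.

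Could a bare microtubule borrow signal from somewhere else? STED that sharpens the image laterally leaves the depth resolution at several hundred nanometres, so overlapping layers would be a concern. However, the corset is a single sheet, and at mid-body the far side of an expanded cell lies several micrometres away. Your flat patches also avoid the edges, where microtubules stack up in projection. Tubulin fluorescence leaking into the other channel would make every stripe look positive, but the single stains will expose that, and the knockout will show any nonspecific binding.

The opposite error is calling a coated microtubule bare. Antibody labelling is often speckled, so a single cross-section could easily fall in a gap. You are tracing whole stripes, however, and chance gaps are unlikely to blank one along its length while its neighbours stay bright. Poor antibody penetration or loss of focus would dim a region, rather than pick out individual microtubules lying side by side. If the coat hid the tubulin epitope and you missed a stripe altogether, you would see a conspicuous double spacing of about 470 nm.

Thirty cells from three cultures should distinguish general labelling from a recurring subset, although they cannot exclude a rare exception, and unlabelled will mean below your detection limit. Within those ordinary limits, I am fairly confident that the plan will answer your question. Use the aliquot and run it as designed.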